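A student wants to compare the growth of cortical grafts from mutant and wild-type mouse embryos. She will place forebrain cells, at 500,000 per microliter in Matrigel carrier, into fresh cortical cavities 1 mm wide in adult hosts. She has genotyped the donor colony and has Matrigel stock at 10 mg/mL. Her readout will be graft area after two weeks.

Graft areas arise from cells growing within a gel, so they reflect the carrier as well as genotype.

**Which mix should she start with?** She should use 1 part Matrigel to 4 parts medium. Although 2 mg/mL is below firm-gel guidance, it sets adequately here.

**Would more Matrigel be safer?** No, 1:2 and 1:3 tend to produce variable grafts with border gaps.

**What should she verify?** Evidence is slight and mixed across labs, so she should pilot 1:3, 1:4 and 1:5, scoring fill and vessels separately. The thinnest may give smaller, better-vascularized grafts.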